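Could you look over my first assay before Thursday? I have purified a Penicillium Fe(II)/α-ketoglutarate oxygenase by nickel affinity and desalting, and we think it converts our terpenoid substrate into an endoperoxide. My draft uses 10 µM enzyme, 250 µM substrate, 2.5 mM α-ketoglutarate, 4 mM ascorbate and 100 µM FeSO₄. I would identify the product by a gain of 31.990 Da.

Leave the FeSO₄ out of your main reaction, because the iron that copurified with the protein may suffice. Excess Fe(II) can break the O–O bond and leave a rearranged isomer that also shows your 31.990 Da gain.

Keep the supplemented recipe only as a parallel tube. Treat an equal-mass peak that displaces another there as a suspected artifact. The precedent is slim, so let this pair decide for your enzyme. If the unsupplemented protein is inactive, titrate iron up to about 10 µM, or one equivalent, judging by product identity.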